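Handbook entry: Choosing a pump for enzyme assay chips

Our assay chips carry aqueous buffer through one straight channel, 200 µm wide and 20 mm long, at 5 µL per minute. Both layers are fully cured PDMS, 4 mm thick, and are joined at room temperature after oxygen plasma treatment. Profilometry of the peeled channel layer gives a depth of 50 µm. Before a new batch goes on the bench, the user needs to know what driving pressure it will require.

These depth readings come from a stylus crossing an open groove before its cover goes on. They describe the finished channel as long as sealing leaves the groove unchanged.

That assumption fails for solvent-cast poly(vinyl acetate)/cellulose nanocrystal films, which are softened in water and bonded warm. They can lose half to three quarters of their depth unless first heat-pressed on the mold. Our chips, however, are crosslinked PDMS joined at room temperature. Water barely swells them, and nothing in sealing makes them flow. Use the measured depth and the ordinary procedure.

1. Profile the groove near both ends and in the middle. Resistance depends roughly on the inverse cube of height, so uneven depth matters.
2. Punch the ports and clean both faces, because debris leaves leak paths.
3. Plasma-treat the faces and bring them together promptly with light contact. The activated surfaces bond chemically, so no hot press is needed.
4. Calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length, Q is flow rate, w is width and h is height. Use SI units to obtain pascals. With μ = 0.001 Pa·s, L = 0.02 m, Q = 8.3 × 10⁻¹¹ m³/s, w = 2 × 10⁻⁴ m and h = 5 × 10⁻⁵ m, the prediction is about 0.95 kPa.
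5. Add the resistance of tubing and filters, then choose a pump that controls steadily in that range. The formula covers only the channel.
6. Submerge the chip and gently push air through it. Accept it if bubbles appear only at the outlet, since bubbles elsewhere reveal a leak.
7. Prime with buffer and weigh the outflow over a timed interval. This routine check confirms delivery and helps reveal trapped air or a blocked port.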